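Bright dots sit just beside the mitochondria. That is how Ral proteins can look after certain drugs, according to today's reading. The protein has been recruited, but software that scores overlap between the two colours can miss it, since it gives credit only for landing on the same pixels.

I also read about testing tadpole vision by whether the animals swim along with a rotating pattern. Recently fed ones often stay put, probably because they are full. Mark them as failures, and animals with perfectly good eyes go down as blind.

The biology is unrelated, but each test slips in a second qualification. The protein must arrive and overlap, and the tadpole must see and swim. Whatever meets only the first is undercounted.

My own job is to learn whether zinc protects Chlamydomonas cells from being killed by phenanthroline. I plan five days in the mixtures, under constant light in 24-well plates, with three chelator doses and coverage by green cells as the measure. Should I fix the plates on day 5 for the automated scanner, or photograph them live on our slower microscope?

My second qualification is division. A cell that survives without multiplying is my motionless tadpole, and it adds hardly any area. I could end up calling zinc useless when it had saved cells. This happens with zoospores of at least one chytrid, where added metal preserves life during chelation but growth appears only after the chelator is gone. I don't know that an alga behaves likewise, and fixing would destroy my chance to find out. Unlike the overlap problem, this is unlikely to yield to reanalysis of the pictures, because the cells need different conditions.

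So I'll photograph them live on day 5. Then I'll gently pellet the contents of every well, return the cells to 1 mL of ordinary medium without chelator or extra zinc, and confirm that I haven't lost them. Around day 9 I'll photograph again. Any hidden protection should appear as greater coverage in the combined wells than in chelator-only wells put through the same spin.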